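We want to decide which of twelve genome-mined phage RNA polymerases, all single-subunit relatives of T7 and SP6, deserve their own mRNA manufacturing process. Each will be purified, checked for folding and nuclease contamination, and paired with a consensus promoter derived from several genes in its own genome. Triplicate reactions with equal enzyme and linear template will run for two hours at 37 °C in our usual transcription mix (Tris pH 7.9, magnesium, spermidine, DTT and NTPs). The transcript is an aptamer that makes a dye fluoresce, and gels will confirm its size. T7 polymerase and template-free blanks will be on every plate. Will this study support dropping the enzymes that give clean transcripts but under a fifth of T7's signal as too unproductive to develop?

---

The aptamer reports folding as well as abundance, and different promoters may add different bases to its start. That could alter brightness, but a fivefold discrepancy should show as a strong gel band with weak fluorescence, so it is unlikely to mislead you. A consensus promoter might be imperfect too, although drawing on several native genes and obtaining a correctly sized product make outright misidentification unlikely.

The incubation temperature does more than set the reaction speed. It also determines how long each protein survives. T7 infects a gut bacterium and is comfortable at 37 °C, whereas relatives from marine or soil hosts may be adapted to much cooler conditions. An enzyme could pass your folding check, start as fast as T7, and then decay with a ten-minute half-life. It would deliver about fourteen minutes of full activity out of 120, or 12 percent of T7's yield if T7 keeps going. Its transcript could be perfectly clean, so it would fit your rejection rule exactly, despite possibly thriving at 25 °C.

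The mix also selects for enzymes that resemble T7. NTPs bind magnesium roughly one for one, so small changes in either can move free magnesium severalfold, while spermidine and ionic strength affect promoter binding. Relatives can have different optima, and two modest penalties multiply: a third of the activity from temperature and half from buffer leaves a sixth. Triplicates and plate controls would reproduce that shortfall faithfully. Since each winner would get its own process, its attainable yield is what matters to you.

Is pH 7.9 any safer to inherit from T7 than the rest of the recipe? Every candidate is being judged at that single value, so a temperature and magnesium search could leave a pH penalty untouched. Theory does not tell me which way to move. The useful fact is purely empirical: some of these relatives work best around pH 6.5 and can look several times weaker in ordinary transcription buffer, with little recovery at neutrality. Only a couple of examples support this, and the mechanism is unknown. A side-by-side reaction at 6.5 would show whether yours behave similarly.

The study would therefore not justify discarding them. Titrate each clean, weak enzyme from pH 6 to 9 in half-unit steps, using MES for the acidic points, where Tris buffers poorly. Then refine temperature and magnesium before applying your cutoff against T7's best. Read all products after dilution into the same neutral dye buffer. I cannot promise any particular recovery, but this makes a mistaken rejection much less likely.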